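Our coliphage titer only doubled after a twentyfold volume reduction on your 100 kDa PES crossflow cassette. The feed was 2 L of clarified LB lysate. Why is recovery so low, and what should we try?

You recovered about 10%, and the rest is most likely in a fouling layer on the membrane. Titer the permeate and a buffer rinse before cleaning.

1. Recirculate 50 to 100 mL of SM buffer for 15 minutes with the permeate closed, then drain and pool it if rich in phage. Next time, treat with DNase, prefilter at 0.45 µm and keep transmembrane pressure near 0.3 to 0.5 bar.
2. If the permeate holds substantial phage, check the gaskets, clamping torque and cassette integrity. Use 30 kDa for very small phages.
3. If neither does, suspect shear or foaming. Slow the pump, submerge the return, add 10 mM magnesium and confirm all cleaning solution was rinsed out.

If recovery stays poor, precipitate overnight at 4 °C with 10% PEG 8000 and 0.5 M NaCl.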